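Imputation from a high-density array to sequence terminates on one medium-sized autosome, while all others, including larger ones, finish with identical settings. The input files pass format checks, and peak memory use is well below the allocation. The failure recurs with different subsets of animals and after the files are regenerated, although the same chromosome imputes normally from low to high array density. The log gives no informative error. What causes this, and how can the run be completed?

The likeliest cause is a local region where sequence variants are extremely dense and array markers sparse, probably from a segmental duplication, assembly error or extreme polymorphism. With too few markers to distinguish haplotypes, a few megabases can make FImpute, and possibly other programs, abort a whole chromosome. That would explain why neither chromosome size nor the choice of animals matters, and why array imputation works.

Count reference variants and shared array markers per 1 Mb and compare with the chromosome's medians. Remove the most extreme block from the reference, targets and map, renumber the markers and rerun. For FImpute on sheep OAR 3.1, start with 70 to 74 Mb if chromosome 10 is failing.

Unusual density doesn't guarantee failure, so if the crash persists, run the chromosome in roughly 5 Mb chunks with 1 Mb overlaps. Halve any failing chunk to locate the problem.

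- If it coincides with a spike in variant density, exclude it, or try removing singletons, poor quality calls and complex multiallelic sites from the reference.
- If it has few or no shared markers, widen or shift the window to include markers on both sides.
- If it narrows to one position, inspect the reference for duplicate records or very long or symbolic alleles, and the genetic map for jumps or reversals. These can pass format checks.

Capture the exit code and standard error too, since 139 indicates a segmentation fault and 137 an external kill.

Join successful chunks by trimming at the overlap midpoints. For excluded blocks, try another program, such as Beagle or Minimac after Eagle phasing, or retain only array genotypes there and report the gap. Expect poor local accuracy even if it finishes, so flag the region, cross-validate and filter, starting at Minimac R² above 0.4.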